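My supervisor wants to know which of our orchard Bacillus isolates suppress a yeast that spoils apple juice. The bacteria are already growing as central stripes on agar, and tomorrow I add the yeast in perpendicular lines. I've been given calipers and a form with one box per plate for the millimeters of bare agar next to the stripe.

One box won't be enough. Indicators sometimes grow right against an active producer and fail farther away, which this form would record as zero. I don't know whether yeast does that, so I'll look.

I'll swab the yeast uniformly, so that a fading inoculum can't fool me, and make identical lines on plates without Bacillus. Reading both from tip to tip, I'll note where each sparse or missing stretch begins and ends, then sum the two kinds separately. Distant suppression earns a retest. A negative requires the entire line to look like its control.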